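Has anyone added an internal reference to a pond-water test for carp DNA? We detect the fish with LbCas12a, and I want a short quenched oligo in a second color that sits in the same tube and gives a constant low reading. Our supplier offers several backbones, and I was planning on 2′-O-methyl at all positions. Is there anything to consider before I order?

Choose locked nucleic acid (LNA) for the entire oligo. Once carp DNA activates LbCas12a, even fully 2′-O-methyl or phosphorothioate references can be cleaved, so yours would brighten in precisely the positive tubes. A few LNAs would just slow the cutting or change its location. This has not held uniformly across labs, and pond extracts need their own check. Incubate the reference in your extract with strongly activated enzyme beyond the normal reading time. Require no rise over no-target tubes and no gel fragments, while a DNA reporter lights up.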